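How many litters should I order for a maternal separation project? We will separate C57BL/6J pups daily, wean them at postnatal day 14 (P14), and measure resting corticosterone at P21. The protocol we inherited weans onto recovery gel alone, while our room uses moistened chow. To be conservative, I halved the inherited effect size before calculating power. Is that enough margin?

No discount is safe, because the diet can decide whether corticosterone rises at all. Pups on moistened complete chow tend to stay near control weight and corticosterone. Low-protein, vitamin-free gel alone leaves them lighter with higher corticosterone, so the inherited effect may partly reflect malnutrition. You could be halving an effect that chow erases.

Choose the diet for your question. For separation with adequate nutrition, keep chow and consider behavior or stress reactivity as your primary outcome. If you need the resting rise, match the original gel and feeding regimen, agree on humane endpoints for poor growth, and call the model combined separation and nutritional stress.

The evidence is limited to one strain at P21, so pilot several normally reared litters against several separated litters on each candidate diet. Then calculate litters per group as 16 × (SD/difference)², using the standard deviation of litter means. This gives about 80% power at two-sided α = 0.05. If the pilot difference is near zero, reconsider the diet or outcome before ordering animals.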